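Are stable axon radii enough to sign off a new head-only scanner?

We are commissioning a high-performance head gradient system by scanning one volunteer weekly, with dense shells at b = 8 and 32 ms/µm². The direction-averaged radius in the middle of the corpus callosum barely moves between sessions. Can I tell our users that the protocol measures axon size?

Not yet, because bias can be stable too. One axonal compartment must give matching radii from the spherical mean (SM) and spherical variance (SV), the normalized order-zero and order-two harmonic norms.

Compute r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) with both y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Use κ = 7γ²G²δ/(48D₀) for gradient strength G and duration δ, taking D₀ ≈ 2.5 and D∥ = 2.0–2.6 µm²/ms.

If they differ beyond noise throughout that range, call both effective radii. SV loses somas, but glial processes can inflate either estimate, ordinarily SM more.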